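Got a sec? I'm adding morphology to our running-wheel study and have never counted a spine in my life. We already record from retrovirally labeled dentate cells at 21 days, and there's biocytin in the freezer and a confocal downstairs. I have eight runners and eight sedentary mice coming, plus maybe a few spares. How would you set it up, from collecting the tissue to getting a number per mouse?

I'd count spines using the retroviral label, assuming it's cytoplasmic GFP or similar. Drop-fix one hemisphere and record from the other, so all sixteen mice give both measurements. Biocytin is useful for matching morphology to physiology, but yields fewer cells. Granule cells this young can also show far fewer spines after slicing and filling, possibly because new spines retract, so keep even bright fills out of your GFP averages. Perfusion preserves tissue best if you can spare a separate cohort.

- At 21 days, fix the hemisphere immediately in 4% paraformaldehyde, overnight at 4°C. Inject both sides beforehand, and trim the block so fixative penetrates quickly.
- Cut 60 to 100 µm vibratome sections, stain for GFP, and mount under #1.5 coverslips. Code the slides for blinding.
- Use a 63x/1.4 oil objective, roughly 70 nm pixels and 0.2 µm z-steps.
- Sample six to eight cells per mouse, with two 30 to 50 µm segments each. Stick to the middle molecular layer of one blade in dorsal dentate.
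- Count through the stacks in Fiji and divide by length traced in 3D with SNT.
- Average segments per cell, then cells per mouse, giving eight values per group.

Spines are appearing rapidly at 21 days, so keep the interval exact and process runners and controls together. Practice on the spares first, recounting ten segments blind until you agree with yourself within about 10%.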